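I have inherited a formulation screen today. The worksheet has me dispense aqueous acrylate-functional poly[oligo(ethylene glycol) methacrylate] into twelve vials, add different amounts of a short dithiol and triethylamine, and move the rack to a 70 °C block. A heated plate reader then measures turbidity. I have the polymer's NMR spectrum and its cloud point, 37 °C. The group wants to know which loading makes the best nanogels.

What would a cloudy well tell me? This polymer aggregates when hot whether or not it crosslinks. Worse, every vial could fail for the same reason, since chains collapsing out of water probably exclude much of the dithiol and amine. That mechanism is unproven, but I need to fix the delivery before comparing doses.

I will put all three ingredients into tetrahydrofuran first, so they come out of solution together. Each vial needs 1 mL containing 0.5 mg of polymer. I will center the series on dithiol moles = 0.5 × polymer grams × acrylate moles per gram, taking the last figure from NMR. Catalytic amine goes in last. Straight afterward, I will drip each mixture into 3 mL of briskly stirred deionized water already at 70 °C. The glass vials will stay hot and vented in the hood for two hours.

The readout must change too, since swollen gels can look clear. I will book dynamic light scattering and follow size and intensity through cooling to 20 °C and reheating. A loading passes only if its particles persist, swell and shrink back.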